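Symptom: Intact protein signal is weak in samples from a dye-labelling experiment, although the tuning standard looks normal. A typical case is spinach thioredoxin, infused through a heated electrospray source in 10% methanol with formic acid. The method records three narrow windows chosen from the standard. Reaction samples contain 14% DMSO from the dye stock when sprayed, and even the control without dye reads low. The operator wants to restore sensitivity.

Likely cause: The envelope may have moved to lower charge, and therefore higher m/z. Roughly 5–15% DMSO can do this even to acid-unfolded proteins, costing about two or three charges at the upper end. Its low volatility is no assurance of higher charge. Adding more protein would leave the windows misplaced.

Test: Reports of this effect are mixed, so acquire a wide scan of the dye-free control in 14% DMSO at the final source settings. If lower states have grown as the monitored ones faded, charge has been redistributed. If every state is weaker, investigate suppression as well.

Remedy: Start looking at 0.85–0.9 times the standard's average charge. Calculate the new average as Σ(zI)/ΣI, with I the intensity at charge z. Keep the three consecutive states giving the highest total, and place windows at M/z + 1.007, using the average mass M of each species, labelled or unlabelled.

Verification: The selection should contain the tallest peak and beat either neighbouring selection. Flush the line and repeat the standard to detect lingering DMSO.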